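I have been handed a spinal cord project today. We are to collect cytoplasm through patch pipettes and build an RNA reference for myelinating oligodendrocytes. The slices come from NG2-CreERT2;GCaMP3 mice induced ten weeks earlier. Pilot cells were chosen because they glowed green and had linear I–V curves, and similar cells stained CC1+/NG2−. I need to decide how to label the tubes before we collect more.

My worry is that choosing green cells selects young ones. This reporter dims with oligodendrocyte maturation, and differentiating cells already have our electrical and marker profile. I will label the tubes "putatively premyelinating, selected by live fluorescence," despite the ten-week wait. The evidence is qualitative and comes from cortex, so I should check it in cord. I will fill companion cells with biocytin, stain for myelin basic protein, and look for attached sheaths in thin confocal sections, accepting negatives only where adjacent myelin stains. If sheaths are missing, we need a reporter that stays bright.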